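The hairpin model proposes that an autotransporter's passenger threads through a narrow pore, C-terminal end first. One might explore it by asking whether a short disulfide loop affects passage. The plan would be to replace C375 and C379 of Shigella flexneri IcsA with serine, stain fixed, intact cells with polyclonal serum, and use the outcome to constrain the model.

These particular substitutions abolish staining by at least one polyclonal serum while leaving export and Western detection intact. Taking darkness as blocked passage would build the model on a nonexistent defect.

Establish location first. Expose intact mutant and matched wild-type cells to proteinase K, and blot them beside untreated cells, requiring a protease-sensitive periplasmic protein to survive. Confirm by finding cleaved passenger in filtered, precipitated medium or by staining a surface tag. If digestion matches wild type and either check is positive, model translocation as proceeding without the cysteine pair.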